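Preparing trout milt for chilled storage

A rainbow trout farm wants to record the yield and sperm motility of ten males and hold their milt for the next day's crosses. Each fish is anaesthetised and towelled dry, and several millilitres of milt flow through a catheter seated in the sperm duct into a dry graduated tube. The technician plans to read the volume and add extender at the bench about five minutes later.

This plan is sound. A short wait before dilution is harmful when urine unavoidably mixes with milt and appears to activate the sperm, as in Senegalese sole stripped through a narrow pore. Such milt is best drawn directly into a syringe containing extender. Here the catheter takes milt from the sperm duct itself, bypassing the urine. The sperm remain inactive in their own seminal fluid, so ordinary dry collection is appropriate.

1. Label and cool a dry tube for each male. Keep water away from the catheter and tube, since it activates trout sperm.
2. Press the abdomen gently and let the milt run into the tube. Stop when the flow slows, and return the fish to recovery water.
3. Cover the tube and carry it to the bench over ice, without letting it freeze.
4. Read the volume directly from the graduations.
5. Add a chilled salmonid extender at the ratio specified for it, and mix gently. Record the dilution factor as total volume divided by milt volume. For example, 3 mL made up to 12 mL gives a factor of four.
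6. Activate a small subsample in a large excess of cold trout activating solution. Read motility at a fixed early time, such as ten seconds, because trout sperm swim only briefly. Make three separate activations, and reject samples with little or no movement.
7. Store the remainder at 4°C in a shallow layer with plenty of air above it.
8. Retest before making the crosses. Multiply the diluted volume by its sperm concentration and motile fraction to find the number of motile sperm available, and compare this with the farm's usual dose for trout eggs.

The technician can therefore collect, measure and dilute in the order planned.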